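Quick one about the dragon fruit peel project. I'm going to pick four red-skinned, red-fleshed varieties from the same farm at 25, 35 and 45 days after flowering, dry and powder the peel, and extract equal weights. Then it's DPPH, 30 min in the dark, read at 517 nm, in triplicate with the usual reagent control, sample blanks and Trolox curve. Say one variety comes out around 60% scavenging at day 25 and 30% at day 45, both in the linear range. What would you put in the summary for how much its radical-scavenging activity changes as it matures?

The main concern is colour. Ripening peel accumulates betacyanins, which absorb strongly at 517 nm. Uncorrected, they would make mature peel look less active, but the sample blanks subtract that absorbance. A smaller error remains if DPPH bleaches some pigment, because the blank then subtracts too much. That would flatter the redder day 45 extract, so it could understate the decline but could not create it.

DPPH also favours certain reductants, so another assay might give a different ratio. However, it responds to phenolics, ascorbate and betalains, the main candidates here, and a twofold difference under identical conditions is unlikely to be merely a quirk of the readout. Naming the assay covers this limitation.

With equal dry weights and both readings in the linear range, the summary can say: "In this variety, the DPPH radical-scavenging activity of dried peel fell by about half between 25 and 45 days after flowering, from roughly 60% to 30% at the same extract concentration." Add the Trolox equivalents per gram of dry peel, using those for the exact ratio, and the day 35 value to show when the fall occurred.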